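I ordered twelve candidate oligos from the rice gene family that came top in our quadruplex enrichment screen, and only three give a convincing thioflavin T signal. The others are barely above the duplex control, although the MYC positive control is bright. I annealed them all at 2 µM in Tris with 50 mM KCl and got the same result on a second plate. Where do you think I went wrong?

You may have done nothing wrong. Your conditions are reasonable, and the bright MYC control and repeat plate argue against a handling problem. I'd consider three explanations, likeliest first.

1. Many candidates don't form stable quadruplexes. Rice genes are often GC rich, so a family can top a screen through composition or shared repeats. Check whether the negatives have two-guanine runs, long loops or enough cytosines to form competing hairpins. If so, rerank against GC-matched genes, count near-identical paralogues once and favour G4Hunter scores above about 1.5.

2. Some fold but light up poorly. Thioflavin T brightness depends on topology, loops and flanks, so confirm with a dye-free method.

3. Some are marginally stable at 50 mM potassium. Reanneal in 100 mM KCl, heating to 95 °C for five minutes and cooling over a couple of hours.

The quickest way to separate these is CD on all twelve at about 4 µM in 50 mM KCl, 100 mM KCl and 100 mM LiCl. A potassium-dependent quadruplex spectrum at 50 mM means the dye missed it, while one appearing only at 100 mM suggests marginal stability. Without CD, look for a potassium-dependent fall in absorbance at 295 nm on melting.

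If the nine remain negative, carry on with whichever of your three are confirmed, each alongside a mutant with disrupted G runs.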